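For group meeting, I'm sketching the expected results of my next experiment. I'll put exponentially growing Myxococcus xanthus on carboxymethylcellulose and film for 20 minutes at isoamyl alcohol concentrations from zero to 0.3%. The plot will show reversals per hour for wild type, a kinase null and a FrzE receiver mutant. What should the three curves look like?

The tricky curve is the one that pairs lost inhibition with rising input. It is natural to draw it starting high and joining the normal ceiling, but a process that must alternate between states can stall when pushed too far. Your receiver mutant lacks the inhibition, so that sketch would greatly overestimate its high-dose reversals, and the real data might look like a failed experiment.

Draw the null near zero, and wild type rising to a plateau around 0.15%. Put the receiver mutant above wild type until roughly 0.075%, then bring it down almost to the null. That crossover is an empirical value and may shift in your hands.

Label the drop "probably too much signal", and add a fourth strain to test it: the receiver mutant without the amplifier FrzZ. With the pathway weakened, expect high-dose reversals to recover to the moderate level of cells lacking only FrzZ.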